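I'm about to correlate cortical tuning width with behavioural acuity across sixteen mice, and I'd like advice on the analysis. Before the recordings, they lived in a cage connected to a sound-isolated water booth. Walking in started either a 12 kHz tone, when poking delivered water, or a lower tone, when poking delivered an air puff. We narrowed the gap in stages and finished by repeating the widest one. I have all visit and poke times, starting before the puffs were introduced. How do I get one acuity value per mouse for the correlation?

The decision that matters most is which visits count. Mice often pop into the booth with no apparent interest in water. Scored as withholding, these visits raise false alarms and depress d′. The busiest animals can then seem least acute, and your correlation would partly measure activity.

1. Plot the lengths of safe visits from before the puffs, split by whether the mouse poked. Look for a spike of short, pokeless visits beside a broad drinking hump. Without that spike, skip the filtering.
2. Choose a cutoff that covers the spike and has hardly any visits with pokes below it. It may be a second or a few seconds, depending on the apparatus. Settle it before seeing d′ or the correlation.
3. Remove everything below it, for both tones and both responses. Longer visits without pokes stay in.
4. For every mouse and gap, compute (pokeless visits + 0.5)/(visits + 1). Punished visits give H, and safe visits from the same days give F.
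5. Calculate d′ = z(H) − z(F), where z is the inverse normal cumulative distribution. Your acuity value is the gap at which d′ crosses 1. Follow the criterion, −[z(H) + z(F)]/2, too, since mice withhold more as tones converge.
6. Compare the fractions removed under each tone. A surplus under the punished tone suggests that you discarded some real avoidance, so filtered values are not ground truth. Expect mainly fewer false alarms, and distrust the filter if hits plummet.
7. Check for slower pokes on punished visits, which suggest discrimination that these scores miss. Confirm that performance recovered on the final wide gap, showing that the mice still followed the task.
8. Report thresholds and correlations with and without exclusion, and repeat with nearby cutoffs.

How far filtering shifts thresholds is not well established, so let that last comparison show how much your conclusion depends on it.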